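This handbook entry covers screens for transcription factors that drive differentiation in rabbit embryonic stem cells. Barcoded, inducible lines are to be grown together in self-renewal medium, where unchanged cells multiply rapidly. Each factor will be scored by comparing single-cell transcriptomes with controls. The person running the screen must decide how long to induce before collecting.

A pool reports only on the cells left in it. In mouse embryonic stem cells in serum and LIF, many potent factors act within a day and some then dwindle, costing late harvests hits.

1. Culture two or three strong lines and one weak line, with and without inducer, since rabbit timing is not guaranteed to match.
2. Measure pluripotency markers, lineage markers and live counts at 24 and 72 hours to reveal response and loss.
3. If markers respond by 24 hours and strong lines lag by 72, collect mainly on day 1, sampling again for slower factors. Otherwise, collect later.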